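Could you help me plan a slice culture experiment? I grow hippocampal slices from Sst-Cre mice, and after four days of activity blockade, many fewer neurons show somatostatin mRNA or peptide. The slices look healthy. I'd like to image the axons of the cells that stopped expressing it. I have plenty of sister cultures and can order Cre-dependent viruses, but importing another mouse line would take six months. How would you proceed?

Stain sister slices for Cre protein on the day you would add virus, and if the affected cells have it, transduce straight away. Losing detectable somatostatin mRNA and peptide does not establish that a neuron has lost Cre, so waiting for a reporter line could waste six months.

Pair the Cre stain with peptide staining in one set of slices and with the RNA probe in another. Calculate the share of Cre-positive cells lacking somatostatin in blocked and untreated cultures from each donor. A larger share after blockade, with similar Cre totals, indicates that you can reach them.

Choose a Cre-dependent herpes simplex vector, which labels within days, since AAV usually needs weeks to peak. Image all labeled neurons and classify them afterward. Keeping only somatostatin-positive cells would remove your subjects. Use Cre-negative slices to assess leak, and check survival with apoptosis staining and neuron counts.

Support for Cre retention is limited and comes from other drivers in neonatal mice, so your own stain matters most. If it shows that Cre has disappeared, add the virus before the blockade.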